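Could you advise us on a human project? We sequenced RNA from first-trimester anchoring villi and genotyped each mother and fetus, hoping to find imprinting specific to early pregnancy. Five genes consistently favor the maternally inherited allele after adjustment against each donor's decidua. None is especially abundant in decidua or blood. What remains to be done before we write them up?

You still need to show that the bias belongs to fetal cells. Anchoring villi bring along maternal cells from their attachment sites. Those cells are sparse in a bulk piece of decidua, so their characteristic genes can escape both your adjustment and your enrichment checks.

Start with your existing reads. At sites in these genes where the mother is heterozygous and the fetus homozygous, look for the allele she did not transmit. Reads above the error rate reveal maternal RNA for that particular gene.

Next, locate all five transcripts in sections that include the attachment site, with a trophoblast marker. Expression in adjacent maternal cells makes the tissue ratio uninterpretable. Staining in trophoblast does not rescue it, since both sides often express the same gene.

The deciding experiment is to measure allelic expression in cultured trophoblast or single cells verified as fetal by genotype. Until you have that, write that the villi show maternal bias, that either maternal interface cells or imprinting could explain it, and that allele use in trophoblast is unknown.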